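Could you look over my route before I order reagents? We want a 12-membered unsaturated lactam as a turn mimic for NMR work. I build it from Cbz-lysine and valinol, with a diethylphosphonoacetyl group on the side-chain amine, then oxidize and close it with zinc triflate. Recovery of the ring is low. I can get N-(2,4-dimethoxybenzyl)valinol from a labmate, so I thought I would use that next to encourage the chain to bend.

Keep ordinary valinol and move the dimethoxybenzyl (Dmb) group to the lysine ε-nitrogen. Your labmate's compound would leave it next to the aldehyde, where it can abolish closure, probably because crowding outweighs the helpful bend. On the phosphonate-bearing nitrogen, it usually gives high yields.

1. Stir Nα-Cbz-lysine overnight at 40 °C in methanol with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN. Collect the solid. This step fixes the position, so it must precede acylation.
2. Acylate with 2 equivalents of diethylphosphonoacetyl imidazolide and Na₂CO₃ in aqueous dioxane.
3. Attach valinol using PyAOP and DIPEA, then oxidize.
4. Feed the crude aldehyde into your zinc mixture over two hours, to about 5 mM, and leave it overnight.
5. Verify the monomer mass and a vinyl coupling near 15 Hz.
6. Before your conformational measurements, strip Dmb with 9:1 TFA/thioanisole for four hours at 50 °C. Cbz comes off too.

The warning about placement rests on narrow evidence. A small parallel batch with the borrowed material would test it for valinol.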